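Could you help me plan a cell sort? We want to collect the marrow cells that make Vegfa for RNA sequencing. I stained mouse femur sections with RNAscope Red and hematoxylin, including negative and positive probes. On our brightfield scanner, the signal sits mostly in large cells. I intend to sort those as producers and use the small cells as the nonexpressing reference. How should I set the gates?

Your reference population may contain many producers, so test it before designing gates. In packed marrow, hematoxylin-dark nuclei hide red dots in cells with scant cytoplasm, which can make expression seem confined to large cells.

Take your existing slides to a fluorescence microscope, where the red deposit glows in the TRITC/Cy3 channel. Collect matching brightfield and fluorescence views, using the first for cell boundaries and the second for dot counts. Leave border dots unassigned, and disregard signal that is diffuse or also green.

Expose the negative-probe section identically, and pick thresholds that fewer than 1% of its cells exceed. Treat a cell as having no detected Vegfa only when it falls below these and the positive probe has worked.

Then ask what share of fluorescence-positive small cells your scan missed, because the size of this effect is not established. If many small cells carry dots, a size gate cannot separate producers from nonproducers, and you should use lineage markers to identify candidates. If they remain below threshold, your proposed reference is reasonable.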